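It is tempting to blame a spoiled reagent when a radical meant to amplify magnetic resonance signals does nothing for intact fungal mycelium. Yet the same solution can work once the mycelium is ground in it. Soaking probably fails to bring it near the dense, partly water-repelling wall polymers.

A sound enzyme can also seem inactive. MboI digests DNA in fixed tissue cut at 10 µm but struggles in thicker slices, which a smaller nuclease handles well, possibly because of easier diffusion. Both failures appear to arise on the way to the target.

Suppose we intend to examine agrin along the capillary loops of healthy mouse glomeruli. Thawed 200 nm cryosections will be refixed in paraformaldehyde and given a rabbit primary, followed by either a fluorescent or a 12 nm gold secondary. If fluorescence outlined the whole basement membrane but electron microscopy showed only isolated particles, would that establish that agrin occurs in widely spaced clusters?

The inference assumes that both probes move freely within a compact solid. Where one does not, its gaps record the places it failed to visit. Basement membrane here answers to the fungal wall or thick slice, and the gold conjugate to the radical or larger enzyme. Gold secondaries can label agrin very sparsely in such sections, probably through limited penetration, so the supposed clusters could be chance hits on continuous layers.

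We cannot grind a structure we wish to map, and it is already thinly cut. Before interpreting any gaps, label with three layers. Block in 2% IgG-free BSA and apply the primary overnight at 4°C. Follow with an unconjugated goat anti-rabbit bridge, starting at two to three hours, and then gold anti-goat at about 1:15 for two hours, washing between steps. With no-primary and no-bridge controls clean, the bridged sections should show the layers more clearly, although remaining gaps may still reflect incomplete labelling.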